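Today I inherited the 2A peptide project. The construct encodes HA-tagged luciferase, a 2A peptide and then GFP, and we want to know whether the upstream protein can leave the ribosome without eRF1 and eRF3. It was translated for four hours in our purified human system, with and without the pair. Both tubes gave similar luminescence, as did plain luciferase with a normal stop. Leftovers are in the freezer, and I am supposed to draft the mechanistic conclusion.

Most people would start by comparing the light readings and declaring 2A independent of release factors. But that reasoning would make my ordinary stop codon independent too. Given hours and no competing factors, a mismatched tRNA can probably decode a stop, leaving an elongated luciferase that still glows.

I first need proof that normal termination fails in this mixture. I will take the plain reporter, tagged at its N terminus, and find its next in-frame stop and transcript end. At 0.11 kDa per codon, forty extra codons would add about 4.4 kDa, which my gel must resolve. I will blot both conditions, with and without RNase A, and inspect each entire lane. Heavier bands that withstand digestion suggest extension, while those that collapse indicate peptidyl-tRNA. A second protein should confirm any shift.

Only if ordinary stops yield extended products, while the upstream 2A product keeps its size and yield, will I argue for independence. Reports of this readthrough are mixed, so I must see it here. If nothing shifts, I will blot our cell-derived components for both factors before concluding anything.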